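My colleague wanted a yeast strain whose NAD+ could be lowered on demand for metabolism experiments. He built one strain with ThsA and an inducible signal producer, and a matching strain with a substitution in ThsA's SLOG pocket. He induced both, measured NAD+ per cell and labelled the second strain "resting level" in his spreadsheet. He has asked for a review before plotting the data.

The label needs testing. SLOG seems to act as a brake as well as a sensor, and pocket substitutions can make ThsA active enough to kill leaves unprompted. That evidence may not transfer to yeast, so check there. Express mutant and wild type without the producer, beside catalytically dead ThsA and empty vector. At matched protein levels, lower NAD+ in the mutant than in wild type indicates gain of function. Keep the label only if those baselines match and inducing the producer adds no depletion in the mutant.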